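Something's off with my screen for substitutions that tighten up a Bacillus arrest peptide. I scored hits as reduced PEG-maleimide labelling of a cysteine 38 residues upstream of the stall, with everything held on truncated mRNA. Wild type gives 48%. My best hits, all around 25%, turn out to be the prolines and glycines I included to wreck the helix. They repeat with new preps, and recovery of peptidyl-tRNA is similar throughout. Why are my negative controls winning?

Most likely your cysteine is already outside the tunnel, so you're ranking plateau heights rather than compaction. Labelling of exposed cysteines levels off well below 100%, at a value that depends on the construct, and an extended chain can plateau lower than a compact one. Your prolines and glycines may therefore be wrecking the helix just as intended. Shielding by structure outside the tunnel could explain the lower plateau, but the cause is uncertain, and you'll need a scan to confirm this for your peptide. Wild type may even be held fairly extended, as MifM is, so I'd revisit the evidence for a helix inside the tunnel.

The other possibility worth checking is a different mixture of chains. Ribosomes queued behind the leader, or paused at a new proline, carry shorter chains with buried cysteines, and total peptidyl-tRNA recovery wouldn't reveal that. Run RNase-treated samples without PEG on a Tricine gel first, since that takes only a day. If the mutants give shorter products, quantify only full-length chains, and use more mRNA to reduce queuing.

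If lengths match, compare wild type, one proline and one glycine mutant with cysteines at about 20, 25, 30, 33, 38 and 45. Try 1 mM PEG-maleimide on ice for 5, 15, 60 and 180 minutes, alongside SDS-denatured samples to show the most each can label. Divide each construct's values by its own plateau at the outer positions, and find where the ratio crosses one half. Real compaction should move that boundary to longer distances, and extension should move it to shorter ones. A dip around 38 alone points to local shielding, particularly if higher salt relieves it. Then rescreen at two positions on the steep part of the curve, probably near 25 and 30, plus one on the plateau to normalise each variant.

Before ranking any more hits, measure arrest on an mRNA that continues past the stall, by toeprint or a downstream reporter. Truncated mRNA holds dead and functional peptides alike, so your screen currently has no way to reject the dead ones. If the prolines and glycines abolish arrest, low labelling can't be your criterion for a stronger stall. I'd then make arrest the primary screen, in a weakened background so improvements show, and use PEGylation to characterise the winners.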